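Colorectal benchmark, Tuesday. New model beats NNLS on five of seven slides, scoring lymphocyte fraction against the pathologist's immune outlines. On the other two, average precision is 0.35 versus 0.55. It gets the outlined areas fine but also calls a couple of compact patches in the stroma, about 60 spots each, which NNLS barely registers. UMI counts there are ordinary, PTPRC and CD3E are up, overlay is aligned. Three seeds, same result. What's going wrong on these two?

Quite possibly nothing is wrong with the model. Outlines can omit whole dense infiltrates, and compact stromal patches with raised PTPRC and CD3E at ordinary depth are most likely real lymphoid aggregates, perhaps tertiary lymphoid structures. NNLS would then score better for missing them too.

Open the H&E under those patches at full resolution:

- If you see dense small lymphocytes, the outlines are incomplete. Ask whether the pathologist marked only tumour-associated infiltrate. MS4A1, CXCL13, CCL19 and CR2 would support organised lymphoid tissue, including normal gut follicles.
- If lymphocytes are scattered among stromal cells, the signal may be real but below the threshold for outlining. Check CD3D and TRAC, and agree how to score diffuse infiltrates.
- If there are few lymphocytes, the model may be inflating a small signal. Compare its fractions and raw markers with the outlined areas, and check your reference for missing stromal or myeloid types.

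Before Tuesday, have a second pathologist grade about 100 shuffled, unlabelled, spot-sized crops as low, middle or high infiltration, agreeing first what counts as positive. Include both methods' strong unmarked calls from all seven slides, equally many random spots, and some outlined spots. Grades above random (one-sided rank-sum test) and resembling the outlined spots indicate omissions, while grades resembling random suggest false positives. If morphology is ambiguous, CD3 and CD20 staining on adjacent sections should settle it.

Masking the patches will quickly show whether they explain the whole gap, but never relabel from predictions alone. Report both methods' scores with the original labels, with reviewed spots corrected and with disputed spots excluded, and call the comparison unresolved if the ranking changes. If time runs out, show the original and masked scores and mark the patches as awaiting review.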